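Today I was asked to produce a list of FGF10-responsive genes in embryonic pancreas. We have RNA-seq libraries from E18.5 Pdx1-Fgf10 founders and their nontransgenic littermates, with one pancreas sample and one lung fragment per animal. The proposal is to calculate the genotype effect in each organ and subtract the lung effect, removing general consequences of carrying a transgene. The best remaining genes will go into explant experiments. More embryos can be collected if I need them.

Lung can express this transgene and respond to it. It carries a trace of PDX1 near E12.5, ordinarily undetectable two days later, but FGF10 seems to keep that early population around. I should reckon on malformation in approximately half the founders. Subtracting lung could therefore cancel responses common to both organs, possibly our best targets, and make lung-only changes look pancreatic.

I'll rank genes by comparing transgenic pancreas directly with nontransgenic littermate pancreas. Lung gets its own analysis. I can't rescue the subtraction by selecting fragments without transgene reads, since they may have received FGF10 from nearby cells or at an earlier stage.

To learn which tissues really are affected, I need to do the following.

1. I'll list foregut derivatives whose receptor expression or knockout phenotypes suggest FGF10 responsiveness. I can't simply assume another organ is negative.
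2. I'll examine their wild-type buds for PDX1, imaging for weak signal.
3. I'll collect more founders before birth, saving those candidates, including whole lungs, with pancreas, stomach and duodenum. I'll note enlarged lobes and sparse terminal branching.
4. I'll take RNA and sections from each lobe individually. This matters most for classifying animals, because the defect may be confined to one lobe and our existing fragments could have missed it.
5. I'll locate production using transgene-specific RT-PCR plus in situ hybridization through multiple levels, as small clusters can supply a wide area.
6. I'll score everything against nontransgenic littermates, treating unremarkable transgenic lobes only as secondary comparisons.

Then I'll tally independent founders with lung changes, since recurrence argues against position effects. With frequency p, n founders reveal at least one case with probability 1 − (1 − p)^n, so five give about 97% at one half. That frequency is rough and concerns anatomy, so transcript detection may differ. Maintenance also remains unproven, and the fragment may lack repressor elements. I'll co-stain for FGF10 and lingering PDX1 as a check.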